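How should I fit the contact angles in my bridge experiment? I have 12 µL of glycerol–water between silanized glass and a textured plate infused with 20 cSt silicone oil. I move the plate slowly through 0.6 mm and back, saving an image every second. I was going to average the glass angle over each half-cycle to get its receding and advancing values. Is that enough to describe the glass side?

Best answer: No, because averaging assumes plateaus, and you probably won't have any. Silicone oil can wrap around the bridge and land on the glass. Although it resembles the coating chemically, it can wet it incompletely and leave a ridge that holds the edge in place.

Plot each plate's angle and contact radius against the gap. You should expect the infused side to glide with its angle steady to within a few degrees. That leaves the glass contact line little need to move, so its angle drops as you pull and climbs as you push. The result is a long, tilted loop covering around twice the dry range. Report that whole loop.

To test the cause, pump a sessile drop up and down on the glass, first clean and then after oil has reached it. A larger range supports pinning. Also estimate the oil's angle on the glass and use dye to trace its arrival. Do these checks even if you see no ridge, since the explanation rests on such controls rather than direct imaging.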